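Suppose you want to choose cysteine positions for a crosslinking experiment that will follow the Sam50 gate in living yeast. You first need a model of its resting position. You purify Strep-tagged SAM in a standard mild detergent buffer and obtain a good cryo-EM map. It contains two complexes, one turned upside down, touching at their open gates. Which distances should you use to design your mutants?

Think about how that particle came to exist. In the mitochondrion, the membrane holds every SAM complex the same way up. Detergent removes that constraint, and exposed barrel edge strands can find each other. Your gates may be open because each is pressed against a partner it would never meet that way in a cell. Design mutants from those distances and you could spend months probing an artifact.

You need a map of the lone complex. Sorting out the rare singles is wasteful, so we intervene at extraction, with 200 millimolar arginine.

Keep everything cold, and check the pH once the arginine is in. Suspend membranes at ten milligrams of protein per milliliter in 100 millimolar Tris at pH 8, 150 millimolar sodium chloride, ten percent glycerol, protease inhibitors and the arginine. Only then add detergent, either two percent LMNG for ninety minutes or two percent GDN overnight. Remember that order, because we don't know that pairs can be undone.

Spin, and load the supernatant onto Strep-Tactin. Wash with the same concentrations of Tris, salt and arginine, plus one millimolar EDTA and 0.02 percent GDN. Add 2.5 millimolar desthiobiotin to elute. Now you can leave arginine behind. Run size exclusion in 20 millimolar HEPES at pH 8, 150 millimolar salt and 0.02 percent GDN, and concentrate to five or six milligrams per milliliter.

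Did it work? Run that concentrate on a blue-native gel beside one made without arginine. Expect a partial shift, and settle on the lowest dose giving mostly singles. Check the subunits on an SDS gel, and watch your class averages for leftover pairs.

If you need another additive, screen unfolding and aggregation from 20 to 95 degrees Celsius, at one degree per minute, against buffer and water controls. Then put the hits through that same native-gel comparison. Once you have mapped the single complex, choose your cysteines.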